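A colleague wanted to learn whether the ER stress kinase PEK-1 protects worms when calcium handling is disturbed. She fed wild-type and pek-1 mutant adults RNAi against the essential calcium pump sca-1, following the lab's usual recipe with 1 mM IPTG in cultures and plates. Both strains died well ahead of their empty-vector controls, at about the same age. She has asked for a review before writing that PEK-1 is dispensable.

That conclusion would treat a possibly overwhelmed defense as an irrelevant one. PEK-1 might help a worm that retains some pump activity yet be unable to save one that has lost most of it. Strong silencing would then produce matching curves whether or not the kinase is protective. She should repeat the assay with the knockdown calibrated as a dose.

1. Grow the HT115 clones overnight in LB containing 50 µg/mL ampicillin and 10 µg/mL tetracycline. Subculture with ampicillin only.
2. Split each culture and induce at 0.1, 0.25 and 1 mM IPTG. Use one bacterial density and one induction time, conventionally between 2 and 4 hours.
3. Pour plates to match the cultures as a first approximation. Leftover 1 mM plates could bring strong silencing back.
4. Transfer worms at late L4 or as adults, because earlier exposure can arrest development.
5. Pick the condition that costs wild type about 15–20% of its mean lifespan. This step matters most, since a loss of around 40% may leave no visible benefit from the pathway. If every condition is harsh, go lower, and if none has an effect, go higher.
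6. Test both strains at that dose and preferably a second, each with empty vector induced the same way. The gap may be only about a tenth of lifespan, so plan on roughly a hundred or more worms per treated group.
7. Apply a log-rank test to the treated strains. Also compare 1 − (RNAi mean lifespan / vector mean lifespan) between them, to allow for any baseline difference.
8. Measure sca-1 mRNA by qRT-PCR to verify comparable silencing.

These concentrations have only narrow support, from tRNA synthetase clones, so her own pilot must decide the dose. Until then, she can say only that she saw no difference under severe knockdown.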